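Dear student,

The water poured off a salty soil pellet can take carbon with it. Soil scientists rinse these pellets after separating minerals in a dense liquid, and probably disperse particles and dissolve organic matter as they do. Their clean sample then understates how much carbon the minerals held.

People growing adrenal tumour organoids face something similar. They seed cells in a drop of gel, but some migrate and form organoids beyond its edge. Anyone inspecting only the drop could call a productive well empty. Both workers have let staying in place decide what gets counted. Now to your project.

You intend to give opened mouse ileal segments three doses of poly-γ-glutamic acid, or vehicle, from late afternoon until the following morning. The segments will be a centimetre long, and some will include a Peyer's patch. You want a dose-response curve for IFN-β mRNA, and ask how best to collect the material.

Ask yourself what will still be in place by morning. Villi fall off during culture, so your medium, like those washings or the floor around the gel, contains part of the specimen. With this stimulus, shed villi can show induction when the remaining tissue shows none. You could draw a flat curve for an active compound.

The soil scientist can simply omit the rinse, but your villi are already loose. Gather the medium on ice, add cold PBS rinses of segment and well, and try five minutes at 500 × g and 4 °C. Lyse that pellet promptly, keeping it apart from the wall, whose transcripts would dilute the response. Villi from patch-bearing segments seem to respond most, on slender evidence, so compare doses within the same mouse and segment type.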